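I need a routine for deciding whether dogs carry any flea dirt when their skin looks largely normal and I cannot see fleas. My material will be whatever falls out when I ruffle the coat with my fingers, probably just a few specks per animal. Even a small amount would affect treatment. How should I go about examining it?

My instinct is to mount everything in paraffin, but sparse samples are where microscopy falls furthest behind wet blotting paper. On split brushings I should expect slides to flag about half of all dogs positive by either test, and paper about nine tenths.

So I must save debris before reaching for oil. I'll remove hair and bloody crusts, scatter the rest on folded white blotting paper (37 × 100 mm), add three drops of sterile water and look for reddish halos after it has dried for ten minutes.

Could those be skin blood? Possibly, so I'll split a run of samples, read them blind and mark the dry paper at ×40. I'll believe halos from dark red, rounded or comma-shaped particles, reject crust halos and leave unmarked ones undecided. Paper-only positives will send me back to inspect the skin.

I can't assume that two half-sample tests beat one whole-sample test. But either half can hold the only positive, so if the extra halos are dirt, I'll try both first and accept either.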